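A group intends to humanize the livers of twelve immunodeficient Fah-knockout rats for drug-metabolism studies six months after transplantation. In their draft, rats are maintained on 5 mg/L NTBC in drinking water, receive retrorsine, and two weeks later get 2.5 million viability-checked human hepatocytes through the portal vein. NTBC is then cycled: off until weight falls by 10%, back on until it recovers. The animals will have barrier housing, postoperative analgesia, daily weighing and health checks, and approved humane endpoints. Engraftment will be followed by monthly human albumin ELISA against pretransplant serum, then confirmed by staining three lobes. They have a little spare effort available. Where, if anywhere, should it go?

Retrorsine stops the rat's own hepatocytes from dividing, and NTBC withdrawal then injures them. That gives human cells their advantage, but 2.5 million cells are a very small fraction of a rat liver, and only some will engraft. During the first cycles, each animal will depend almost entirely on tissue that is being damaged and can barely replace itself.

If I picture rising albumin and positive staining at six months, I see little to mislead me. Pretransplant serum exposes cross-reaction with rat albumin, a sustained rise cannot come from dying input cells, and three lobes guard against one fortunate patch. More engraftment assays would add little.

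If I instead picture having no usable animals, dead donor cells are unlikely given the viability check, and immunodeficiency and barrier housing reduce rejection and infection. Surgical losses would be recognizable by their timing. What remains is the withdrawal itself. Restarting NTBC at 10% weight loss assumes that injury develops slowly, that weight tracks it, and that the liver can recover once the drug returns. After retrorsine, I cannot count on any of those. Acute failure could become irreversible before the threshold is reached, and ascites could conceal the loss. Daily checks and humane endpoints would limit suffering, but might identify animals only when they are beyond rescue. This is a risk rather than a certainty, but all twelve would face it together, possibly before the first informative ELISA.

I would spend the spare effort on a small withdrawal pilot before transplanting the cohort. With approval, take three or four retrorsine-treated rats through the proposed cycle, measuring ALT, bilirubin and clotting time early and repeatedly alongside weight. They need no human cells, since an early graft would provide little support anyway. If weight gives adequate warning and they recover on NTBC, keep the draft. If liver function deteriorates first, or rescue fails, replace abrupt withdrawal with a reduced NTBC dose and short, fixed off periods that end before the deterioration began, and confirm that this is tolerated before committing the twelve.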